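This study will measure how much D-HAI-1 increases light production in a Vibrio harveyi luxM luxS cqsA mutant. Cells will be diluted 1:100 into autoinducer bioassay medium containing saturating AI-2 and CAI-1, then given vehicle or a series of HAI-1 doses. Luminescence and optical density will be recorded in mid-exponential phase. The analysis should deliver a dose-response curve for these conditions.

A hasty forecast of nearly dark wells would be wrong here. HAI-1 can give only about 0.1% of AI-2's light when it acts alone in young cultures, because the other receptors remain empty and keep phosphorylating the common relay. Our medium supplies both of their signals in every well. We will therefore proceed normally, dividing blank-corrected light by optical density, fitting a sigmoid against log dose, and reporting the gain over vehicle in this background. Because response sizes vary among laboratories, a preliminary plate will confirm the usable range.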